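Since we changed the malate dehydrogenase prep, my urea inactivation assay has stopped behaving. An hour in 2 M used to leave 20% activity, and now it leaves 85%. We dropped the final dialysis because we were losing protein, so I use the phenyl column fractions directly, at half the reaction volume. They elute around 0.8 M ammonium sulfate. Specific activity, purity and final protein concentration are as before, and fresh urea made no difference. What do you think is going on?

My best bet is ammonium sulfate carried over from the phenyl column. At half the reaction volume you have about 0.4 M in the assay, and sulfate is a strong protein stabiliser that could easily offset 2 M urea. It needn't change specific activity or purity, so those checks would miss it.

I'd do the following:

1. Desalt a small aliquot into your old dialysis buffer. Compare the untreated fraction, desalted enzyme and desalted enzyme with 0.4 M ammonium sulfate added back, all at the same protein concentration and each with its own control without urea. If desalting restores about 20% survival and adding salt back protects, you have your answer.
2. Replace dialysis with a spin or gravity desalting column. It takes minutes and usually recovers most of the protein. Keep 100 to 150 mM NaCl in the buffer if your assay allows, in case low salt caused the dialysis losses.
3. If desalting doesn't restore sensitivity, check the pH of the complete reaction and confirm that the urea is still 2 M after adding that much enzyme. Mixing equal volumes needs a 4 M stock.

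If the enzyme dislikes desalting, store it in the sulfate and exchange only each day's supply. You could instead fix the salt concentration and retitrate the urea, but the results won't be comparable with your earlier data.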